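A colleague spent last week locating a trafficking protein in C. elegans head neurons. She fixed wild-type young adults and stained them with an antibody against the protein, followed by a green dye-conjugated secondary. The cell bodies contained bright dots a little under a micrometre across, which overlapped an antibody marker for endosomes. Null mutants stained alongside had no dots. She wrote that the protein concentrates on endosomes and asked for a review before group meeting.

Keep the conclusion and present it as written. Dots in these cell bodies deserve suspicion when they come from a fluorescent protein fusion, because mNeonGreen can form foci by itself, even at single copy. That situation calls for a tag-only control and a rebuild with monomeric EYFP. Her animals, however, are wild type, and the fluorescence was added after fixation, so they never expressed a tag that could aggregate. The null mutant supports antibody specificity, and the marker identifies the compartment. She needs no additional strains.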